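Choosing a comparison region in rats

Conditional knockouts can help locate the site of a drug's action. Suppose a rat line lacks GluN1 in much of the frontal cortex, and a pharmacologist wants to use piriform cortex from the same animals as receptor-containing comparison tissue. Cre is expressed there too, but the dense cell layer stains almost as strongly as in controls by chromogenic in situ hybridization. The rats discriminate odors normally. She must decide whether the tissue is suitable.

Chromogenic signal is not proportional to the number of expressing cells. Cre deletes cell by cell, and a dense layer can stay dark with roughly half its neurons lacking NMDA currents. The rest may suffice for behavior. This magnitude comes from sparse mouse evidence, so the rat tissue needs its own count.

Sample each relevant layer in several mutants and floxed controls at the experimental age. Record spontaneous excitatory currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor antagonists. Apply 20 µM NBQX. Remaining slow events that 50 µM D-AP5 removes identify a cell with synaptic NMDA receptors. A cell with clear but exclusively fast events, all lost in NBQX, is negative. Almost no control cells should be negative.

Classify every neuron individually, because a mean current cannot separate mosaic loss from uniform reduction. Report the negative proportion, the number of rats and an exact binomial interval, allowing for clustering. Until this is done, the piriform cortex cannot be assumed to be an intact comparison.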